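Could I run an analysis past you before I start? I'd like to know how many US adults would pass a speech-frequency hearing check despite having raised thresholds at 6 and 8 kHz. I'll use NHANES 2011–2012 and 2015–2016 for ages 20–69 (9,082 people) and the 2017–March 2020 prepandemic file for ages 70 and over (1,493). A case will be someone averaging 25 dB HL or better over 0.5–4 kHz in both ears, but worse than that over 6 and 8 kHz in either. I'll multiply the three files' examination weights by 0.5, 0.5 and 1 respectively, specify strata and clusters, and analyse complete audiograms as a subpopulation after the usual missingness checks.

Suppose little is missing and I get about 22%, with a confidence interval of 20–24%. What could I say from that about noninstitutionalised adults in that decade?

You could say that about 22% (20–24%) of noninstitutionalised US civilians aged 20 and over in that period would pass your speech-frequency check in both ears while having a raised 6 and 8 kHz average in at least one. That's roughly 50 million people, with all adults as the denominator.

Let me think about whether those multipliers overweight the older group. The two halves average your two cycles into one population aged 20–69. The prepandemic weights already represent one population despite the longer collection period, so taking only its over-69s at full weight counts them once too. They do come from about five years later, when that age group was larger, which raises their share by roughly one or two percentage points. Even if their prevalence differed from everyone else's by 20 points, the total would move by only about 0.4 points, well inside your interval.

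So your weights are fine, and with little missing and the design specified, you can report about one adult in five for the 2010s.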